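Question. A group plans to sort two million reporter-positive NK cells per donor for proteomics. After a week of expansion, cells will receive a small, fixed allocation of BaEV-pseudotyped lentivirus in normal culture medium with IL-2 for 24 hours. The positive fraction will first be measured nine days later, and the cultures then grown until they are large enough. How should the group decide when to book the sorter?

Model answer. Carried-over reporter protein can inflate early counts, but a first reading on day nine deals with that concern.

The timetable rests on the yield of an earlier step, performed in a solution that was never selected for it. When an avoidable inefficiency is accepted as a constant, everything downstream is stretched to compensate.

Here the inefficiency comes from the medium's low viscosity, about 0.8 centipoise (cP). NK cells are rich in BaEV receptors, and their reporter transduction is roughly five to eight times higher at 3 cP. This is an empirical fact, for which longer contact between vector and receptor is only a proposed explanation. Starting with that many fewer positive cells costs two to three population doublings, so the group would book needlessly late and analyse older cultures.

It should thicken the transduction mixture first and schedule afterwards. A 3% stock of roughly 56 kDa methylcellulose is calibrated by viscometry of dilutions at 37°C, then added to give 3 cP once cells and vector are included. Viability and expansion are not detectably impaired. Higher viscosity gives less benefit, and neither a second day of exposure nor a commercial enhancer adds any, so the cells should be washed at 24 hours.

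A pilot in the intended vessel should compare plain medium with several viscosities around 3 cP on matched donors. The group can then calculate its booking date from the best condition's growth rate and day-nine count of viable positive cells.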